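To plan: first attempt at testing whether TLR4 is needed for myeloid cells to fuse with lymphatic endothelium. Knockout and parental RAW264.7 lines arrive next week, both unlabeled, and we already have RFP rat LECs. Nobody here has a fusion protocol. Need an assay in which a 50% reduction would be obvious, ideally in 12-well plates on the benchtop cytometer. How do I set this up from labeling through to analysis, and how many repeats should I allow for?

I'd score green/RFP double positives in serum-free coculture, since 10% serum can leave too little fusion to see a 50% drop. First pilot parental cells over days 2 to 5.

1. Transduce both RAW lines with GFP lentivirus and sort for matched brightness, allowing three weeks. Dyes are quicker but dilute and transfer.
2. Try 20,000 RAW cells and 50,000 LECs per well in triplicate, in DMEM with 5% FBS. Next morning, wash three times with DPBS and switch to low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. LPS isn't needed. Keep any feeding identical and serum-free.
3. Include unlabeled cells, single colors and partners mixed at harvest for background, plus a 10% FBS coculture as a negative control.
4. Detach with Accutase, filter in EDTA buffer, add far-red viability dye and collect 30,000 live singlets.
5. Calculate background-subtracted hybrids per RFP-positive cell, aiming for fivefold above background. Confirm fusion microscopically, since engulfment of starved LECs also scores.

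Allow four to six independent experiments, comparing log frequencies paired by experiment. Confirm any reduction by rescue or a second knockout clone.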